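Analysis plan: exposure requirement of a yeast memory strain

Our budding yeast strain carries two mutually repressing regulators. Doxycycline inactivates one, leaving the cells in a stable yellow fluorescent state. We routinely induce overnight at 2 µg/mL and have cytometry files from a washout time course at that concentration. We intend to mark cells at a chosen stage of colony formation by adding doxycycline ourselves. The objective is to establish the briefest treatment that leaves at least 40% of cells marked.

The existing files give the answer at 2 µg/mL only. A dose adequate overnight may inactivate the repressor too slowly for a brief treatment, inflating the apparent minimum severalfold. We will therefore estimate duration jointly with concentration.

Cultures will receive 2, 5, 10 or 20 µg/mL for 15, 30 or 60 minutes, or overnight. After two washes and several doublings without drug, we will count cells above a fluorescence threshold set on untreated yeast. A strain lacking the feedback repressor will be treated identically and must go dark, excluding retained drug and leftover reporter. Doses that impair growth will be dropped.

The primary outcome is the shortest exposure reaching 40% at each dose. We will raise the dose until it stops helping, add intermediate times around the boundary, and confirm that the mark persists in colonies. Every estimate will state dose, duration, marked fraction and time since washout.

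Support for a large dose effect is limited and comes from bacteria, so this grid will determine whether our yeast shows one.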